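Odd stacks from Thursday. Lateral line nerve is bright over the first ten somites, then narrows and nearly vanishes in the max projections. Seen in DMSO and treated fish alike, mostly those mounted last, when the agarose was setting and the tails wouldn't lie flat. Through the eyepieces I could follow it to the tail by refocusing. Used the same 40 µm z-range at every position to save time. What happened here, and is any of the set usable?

The nerve almost certainly ran out of your 40 µm stack because the tails were tilted, which is why refocusing found it. To confirm, scroll through the slices and check that it reaches the first or last one where it fades.

Stacks containing the whole nerve and its tip are usable. The others support anterior measurements over somites captured in every fish, but not length or tip position. Apply that rule blind to treatment. The missing signal cannot be recovered, so reimage at a matched stage.

Next time, mount a few fish at once, keep the low-melt agarose near 38°C, and hold the tails against the glass until it sets. Set z-limits per fish with 15 µm margins, using coarser steps if time is tight.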